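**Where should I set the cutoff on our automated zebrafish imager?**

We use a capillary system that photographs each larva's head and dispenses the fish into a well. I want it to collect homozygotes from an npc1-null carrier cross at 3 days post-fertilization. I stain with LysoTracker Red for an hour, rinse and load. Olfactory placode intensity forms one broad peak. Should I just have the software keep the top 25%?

**Best answer:** Change your loading time first. Straight after staining, mutants are barely brighter than siblings, so your top quarter will contain both, however precise the camera is. What distinguishes mutants is their slower loss of dye.

Give the fish about two hours in dye-free egg water, dark at 28.5°C, before loading. Stagger batches to keep that interval constant. Confirm that stained wild types have faded, then collect larvae with placodes well above their level. Treat this as unvalidated on your instrument until you have genotyped fish on both sides of the cutoff.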